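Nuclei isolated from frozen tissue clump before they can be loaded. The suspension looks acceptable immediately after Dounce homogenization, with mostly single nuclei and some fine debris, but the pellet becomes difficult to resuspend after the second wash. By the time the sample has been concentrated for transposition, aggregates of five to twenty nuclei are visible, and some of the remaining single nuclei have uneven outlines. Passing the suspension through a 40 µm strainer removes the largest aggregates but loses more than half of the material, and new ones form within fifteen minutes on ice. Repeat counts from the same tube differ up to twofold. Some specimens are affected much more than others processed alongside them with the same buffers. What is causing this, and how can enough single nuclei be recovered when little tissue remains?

Most likely, damaged nuclei are leaking sticky DNA, with overlysis and repeated pelleting both contributing. Differences in freezing history would explain the vulnerable specimens. Keep tissue frozen until it meets buffer, use fewer strokes, and halve the detergent or lysis time. Wash once at 500 g for five minutes at 4 °C in a swinging bucket.

Insufficient blocking and overconcentration come next. Use 1 to 2% BSA and about 3 mM magnesium in washes, filter before pelleting, and transpose promptly. Avoid DNase, which attacks your template.

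On spare tissue, inspect each step with DAPI. Strands and blebs indicate damage, while clumps of smooth nuclei suggest stickiness or crowding.

For remaining specimens, use low-binding tubes and accept a lower loading target. If debris seeds the clumps, try an iodixanol cushion.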